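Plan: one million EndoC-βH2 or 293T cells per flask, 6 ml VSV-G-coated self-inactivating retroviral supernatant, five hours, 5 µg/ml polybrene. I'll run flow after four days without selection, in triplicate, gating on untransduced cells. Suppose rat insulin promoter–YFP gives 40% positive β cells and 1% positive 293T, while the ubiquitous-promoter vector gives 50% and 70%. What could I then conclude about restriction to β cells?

The ubiquitous-promoter vector shows that both lines can be transduced and can express a reporter under these conditions, with 293T somewhat more permissive. Relative to that control, the insulin promoter scores 40/50, or 0.8, in β cells and 1/70, or about 0.014, in 293T. That is a roughly 55-fold preference in the fraction of cells scoring positive.

Could the β cells simply carry more vector copies and so look brighter? For this to explain the result, delivery would have to favor them by tens of times. Assuming roughly random integration, the control values of 50% and 70% correspond to about 0.7 and 1.2 expressing copies per cell, so delivery actually favors 293T. The two vector preparations may differ in titre, but a weaker insulin-promoter stock would be weaker on both lines. Both vectors also enter through VSV-G, so there is no reason for their cell preference to reverse.

The same estimate shows what an unrestricted promoter would have done. A value of 40% in β cells implies about 0.5 copies per cell, with most positive cells carrying just one. That stock should deliver about 0.9 copies per 293T cell, making roughly 60% positive. The observed value is 1%, far below anything that a modest difference in copy number could explain.

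Four days allows time for integration and YFP accumulation, and without selection there is no enrichment for cells with many copies. The self-inactivating design leaves expression mainly under the internal promoter. The remaining 1% could be slight leakiness or background, depending on where the untransduced gate sits.

Provided the triplicates agree, the conclusion is that the rat insulin promoter strongly restricts expression to β cells in this comparison. It is active in a large share of EndoC-βH2 cells and nearly silent in 293T, the non-β line tested.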